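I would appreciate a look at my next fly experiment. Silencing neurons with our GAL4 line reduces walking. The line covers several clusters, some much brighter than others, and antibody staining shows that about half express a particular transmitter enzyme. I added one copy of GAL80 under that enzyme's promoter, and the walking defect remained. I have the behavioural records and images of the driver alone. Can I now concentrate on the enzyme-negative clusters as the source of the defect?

Not yet, because enzyme-positive cells may still be silenced. GAL80 works by binding GAL4, and a promoter can be active in a cell without supplying enough to repress a strong driver. Subtraction can therefore remove fewer cells than staining predicts.

1. List each cluster's driver strength and enzyme staining. Provisionally expect loss in moderately driven positive cells and retention in negative ones. Flag bright positive clusters as possible escapers.
2. Image a membrane GFP reporter in your behavioural genotype, with the same GAL80 insertion and copy number, beside siblings lacking GAL80. Use identical settings. This step matters most, since results from another driver will not settle yours.
3. Identify cells by co-staining, and score projections too. One missing cell body can hide within counting variation.
4. If positive cells remain green, try a second GAL80 copy or a GAL80 specific to them. Image again, then repeat the walking assay.

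Until then, any cell still expressing the transgene is a candidate for the surviving defect, whether or not it contains the enzyme.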